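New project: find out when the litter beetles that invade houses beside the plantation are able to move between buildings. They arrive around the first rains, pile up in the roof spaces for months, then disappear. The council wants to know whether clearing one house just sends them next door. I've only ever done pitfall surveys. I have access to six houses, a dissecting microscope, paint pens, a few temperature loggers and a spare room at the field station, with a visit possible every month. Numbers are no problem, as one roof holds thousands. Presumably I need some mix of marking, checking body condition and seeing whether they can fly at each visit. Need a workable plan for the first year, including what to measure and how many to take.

I'd pair monthly flight tests and dissections with marking and one trial clearance. These sound like darkling beetles sheltering from rain. While dormant they may ignore tossing, light and food yet fly to escape wetness, so test them on a wet surface or you could wrongly call them flightless. Start before the first rains, and get the species confirmed.

- Put loggers beside the clusters in two or three roofs and in the test room. Each month, photograph fixed areas to track numbers, and have residents record rain, arrivals and departures.
- Collect 20 beetles per house monthly from several clusters. Test them within a day, at dusk, at a consistent 25 to 28 °C under dim light. Place them on a wet earthen tile half covered by water in a tray, clear of the walls, so that flying is the way out. Count those that fly, stay or enter the water. This shows takeoff ability, not range.
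- The tile may not suit your species, so pilot it on dormant beetles, tossing a separate group for comparison. Fix a cutoff well beyond the slowest takeoff. If none fly, check the setup with active beetles and try another escape stimulus.
- Dissect ten per house, including fliers and nonfliers. Record sex, length and gut contents, and score flight muscle, fat and egg development from 0 to 2 against reference photographs. Thin muscles suggest they cannot fly, whereas nonfliers with full muscles may just be unwilling.
- Once they settle, paint 500 to 1,000 per house on the pronotum, with a colour for each house. Keep 30 marked and 30 unmarked captive to check paint loss and survival. Search about 1,000 per roof each visit, recording marks and the number examined.
- Midway through the stay, clear two houses by the council's method, leaving four for comparison. Mark extra beetles there a few days beforehand, and search neighbouring roofs the next evening, a week later if possible, and monthly. Set pitfalls along the walls, since they may walk.

Marked beetles next door prove movement, but finding none is weak evidence among thousands, so read that alongside the flight tests and dissections. If monthly work proves too much, halve the number of houses sampled for flight and dissection. Meanwhile, advise the council to bag and remove beetles dry, because any swept outside can crawl back and hosing might set them flying.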